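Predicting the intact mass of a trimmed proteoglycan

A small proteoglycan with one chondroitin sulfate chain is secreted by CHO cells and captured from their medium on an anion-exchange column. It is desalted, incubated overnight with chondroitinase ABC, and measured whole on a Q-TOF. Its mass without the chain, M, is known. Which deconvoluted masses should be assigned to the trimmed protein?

Most people would try M + 993.2809 Da, the hexasaccharide product, plus sulfates. That assumes complete digestion. However, the column selects polyanions, so it also captures nucleic acids, which inhibit the lyase. Every disaccharide left uncut contributes 379.1115 Da. With n such units and s sulfates, the mass becomes M + 993.2809 + 379.1115n + 79.9568s Da.

Assign n from zero to four, since n = 1 can dominate despite overnight incubation. To drive n toward zero, apply benzonase, heat-inactivate and ultrafilter before the lyase. The shift is uncertain for intact proteins, so compare an aliquot without nuclease.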